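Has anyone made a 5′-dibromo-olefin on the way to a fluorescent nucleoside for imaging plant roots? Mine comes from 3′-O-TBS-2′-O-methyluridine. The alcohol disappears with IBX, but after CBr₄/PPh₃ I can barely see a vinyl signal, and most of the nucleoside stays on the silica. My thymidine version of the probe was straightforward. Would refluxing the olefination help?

Reflux is unlikely to help. Unlike thymidine, base-unprotected 2′-O-methyluridine can divert into a polar product that heat does not bring back, perhaps through reaction of the uracil with the new aldehyde. Block N3 with a benzoyl before oxidizing.

This behavior is known for the TBDPS ether. It probably extends to your TBS compound, but that is an inference, and TBS is more vulnerable to the acid step. I would switch to TBDPS, or else test a little material and watch for desilylation.

Prepare the 5′-O-dimethoxytrityl derivative so that the alcohol cannot be acylated. Give it 3–4 hours at room temperature in pyridine with 1.5 equivalents of benzoyl chloride and 1.8 of diisopropylethylamine. Work up, then strip the trityl for an hour with 3% trichloroacetic acid and 3 equivalents of triethylsilane in dichloromethane. Wash with bicarbonate, purify and check that the NH resonance is gone.

Now rerun your two reactions. With TBDPS, about half the alcohol should become olefin, recognizable by a doublet around 6.25 ppm in CDCl₃. Ammonia can remove the benzoyl later.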